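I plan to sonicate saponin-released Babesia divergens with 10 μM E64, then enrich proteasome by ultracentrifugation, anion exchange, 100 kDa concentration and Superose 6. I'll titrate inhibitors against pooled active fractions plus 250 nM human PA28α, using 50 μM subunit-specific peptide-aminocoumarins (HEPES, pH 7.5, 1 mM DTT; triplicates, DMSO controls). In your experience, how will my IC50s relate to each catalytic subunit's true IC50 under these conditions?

My first thought is that an aminocoumarin reports cleavage by anything, so a copurifying protease could pass for a proteasome subunit. If it supplied a third of the signal and resisted the inhibitor, the curve would plateau early and the concentration giving half the control rate would rise about threefold. But E64 removes papain-family and calpain activity, and ultracentrifugation, anion exchange and Superose 6 leave little that isn't both very large and similarly charged. A giant peptidase such as tripeptidyl peptidase II might survive some steps, but it prefers free N-termini, which these reporters normally lack. PA28α also selectively boosts the proteasome's signal. I'd expect a small background, and 5% would shift that concentration by only about 10%.

Next I wonder about erythrocyte proteasome, which would follow the parasite enzyme through every column. Saponin, however, releases the host cytosol before the parasites are broken. Host enzyme would need to supply a sizeable share of the activity to move the midpoint much, and that is unlikely if the pellet is washed until the supernatant is free of haemoglobin.

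Finally, I consider whether very potent compounds could simply titrate the enzyme. That matters only when the IC50 approaches the active-site concentration, roughly low nanomolar in such assays. Substrate competition and incubation time also affect potency, but they are part of the conditions under which you are defining it.

Reasoning from the preparation, I expect your IC50s to closely approximate the true values for β1, β2 and β5 under these conditions, each read with its own substrate. I'd keep preincubation time fixed and confirm that a saturating dose of a broad proteasome inhibitor takes each activity close to baseline, allowing for β2 and sometimes β1 needing considerably more than β5.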